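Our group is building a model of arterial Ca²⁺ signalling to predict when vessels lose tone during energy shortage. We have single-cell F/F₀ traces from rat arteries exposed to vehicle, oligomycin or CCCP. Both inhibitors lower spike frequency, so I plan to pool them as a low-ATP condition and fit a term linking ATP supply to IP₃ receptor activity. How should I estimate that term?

**Top answer:** Test both inhibitors with a mitochondrial antioxidant, and measure reactive oxygen species (ROS), before fitting anything. Part, possibly most, of oligomycin's effect can come from ROS, while CCCP may work by collapsing mitochondrial potential. Pooling would assign both effects to ATP, and your model could predict loss of tone too early.

Collect a three-by-two dataset that crosses vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM) with zero or 10 µM MitoTEMPO. Track superoxide and total ROS in every condition. Divide each trace by its asymmetric least squares baseline, count spikes, and compute fractional inhibition as 1 − after/before. Compare each drug with its antioxidant counterpart, treating animals as replicates and using Welch's test for unpaired groups.

Keep any inhibition that MitoTEMPO removes out of the ATP term. The remainder is only a candidate for it, because scavenging may be incomplete. Fit the term only if ROS stayed near baseline and measured ATP fell, and handle CCCP separately.

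Not every laboratory finds this oxidative effect, so estimate its size under the temperature and pressure you intend to model.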